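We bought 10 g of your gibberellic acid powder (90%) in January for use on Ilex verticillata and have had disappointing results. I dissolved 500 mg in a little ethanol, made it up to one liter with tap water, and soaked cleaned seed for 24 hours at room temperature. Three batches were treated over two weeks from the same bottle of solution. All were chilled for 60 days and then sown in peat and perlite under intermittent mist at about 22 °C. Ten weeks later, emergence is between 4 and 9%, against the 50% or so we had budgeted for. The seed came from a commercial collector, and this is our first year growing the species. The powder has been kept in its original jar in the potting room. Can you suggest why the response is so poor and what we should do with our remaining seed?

The likeliest cause is the seed's own dormancy. Winterberry is shed with an immature embryo that generally needs a warm, moist period before chilling, and GA3 doesn't reliably replace it. Your rate, about 450 ppm active, was reasonable. Poor seed is the next possibility, followed by loss of strength in the stored solution, which is worth suspecting if the first batch clearly did best.

For the remaining seed, we suggest the following:

1. Cut 50 seeds open. Sound ones are firm and white inside. If many are empty or brown, ask the collector for a replacement. A seed lab's tetrazolium test can confirm viability.
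2. Hold sound seed in damp sand or peat at 20 to 25 °C for 60 to 90 days.
3. Chill it at about 4 °C for 90 days, then sow shallowly at your present temperature.
4. Soak one portion in GA3 just before chilling and leave another untreated, to see whether it helps. Make the solution that day with distilled water. GA3 may wash away before enough crosses the stony coat, so lightly sand a small third portion before soaking. The benefit is uncertain in holly, so compare all three in your usual trays under mist.

The powder should be fine if it has stayed sealed and dry, though somewhere cool and dark is better than a potting room.

Keep the trays you've sown, too. They have now had their warm period, so three months of moist cold may bring a substantial second flush. If you need plants sooner, use softwood cuttings or bought liners.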